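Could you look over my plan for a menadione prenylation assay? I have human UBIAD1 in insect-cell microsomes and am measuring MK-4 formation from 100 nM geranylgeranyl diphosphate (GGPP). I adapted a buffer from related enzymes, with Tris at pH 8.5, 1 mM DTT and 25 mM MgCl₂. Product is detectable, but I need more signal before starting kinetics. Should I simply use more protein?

First make the buffer without MgCl₂. Although related enzymes generally need it, added magnesium suppresses the GGPP reaction in this kind of preparation. It stimulates the geranyl and farnesyl reactions up to 30 mM, so your recipe suits those donors better. Extra protein would leave the suppression in place.

1. Hold everything else constant and compare 0, 0.1, 1, 10 and 30 mM added MgCl₂ with your present 25 mM. Include mock-infected and DTT-free controls.
2. Work out the cost at each level as 1 − (rate with supplement/rate without). Adopt zero unless you see a gain.
3. Repeat with farnesyl diphosphate. If MK-3 climbs while MK-4 drops, general enzyme damage is unlikely.
4. For kinetics, span the approximate apparent Km values of 30 nM for menadione and 175 nM for GGPP. The second is uncertain, so go well above it.

Not every lab sees the same metal response, so trust your own curve. Recheck magnesium and pH at much higher GGPP concentrations or after purification. Microsomes also retain some magnesium, so describe your condition as having no added metal.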